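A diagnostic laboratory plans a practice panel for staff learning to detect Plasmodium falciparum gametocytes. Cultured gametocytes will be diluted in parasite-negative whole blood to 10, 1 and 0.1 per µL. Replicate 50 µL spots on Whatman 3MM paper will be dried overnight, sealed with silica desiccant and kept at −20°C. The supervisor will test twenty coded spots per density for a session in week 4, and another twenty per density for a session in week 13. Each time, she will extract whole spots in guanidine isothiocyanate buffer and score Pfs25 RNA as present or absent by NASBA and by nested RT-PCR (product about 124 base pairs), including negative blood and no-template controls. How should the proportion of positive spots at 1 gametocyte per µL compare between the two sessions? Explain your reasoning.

The proportion should be essentially the same in both sessions, with all or nearly all twenty spots positive by each method.

A 50 µL spot at 1 gametocyte per µL contains about 50 gametocytes. Random sampling varies that number by roughly seven either way, so a well-mixed dilution has virtually no chance of producing an empty spot. Extracting the whole spot also removes any effect of uneven spreading across the paper. Pfs25 RNA is abundant in mature female gametocytes, which normally outnumber males, so each spot should hold thousands of target copies or more, as a rough estimate. Even after extraction losses and taking only part of the eluate, that is comfortably enough for NASBA or nested RT-PCR.

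The natural question is whether RNA will decay during the extra nine weeks. Degradation in blood spots is driven mainly by moisture and warmth, and these spots are dried, sealed with desiccant and frozen, which greatly slows both RNase activity and chemical hydrolysis. Both assays also amplify short regions, so occasional breaks in a transcript will usually leave a target such as the 124 base pair stretch intact. Since scoring is only present or absent, the great majority of the target would have to disappear before spots turned negative. Even a twofold loss would go unnoticed, and the much larger loss required is not expected under these conditions.

Occasional misses are more likely at 0.1 per µL, where a spot averages only five gametocytes and variation in the number of females and in RNA recovery matters more. At 1 per µL, a difference such as 20 out of 20 versus 19 out of 20 would be ordinary technical variation. With the negative controls clean, the supervisor can expect close to 100% positivity in both week 4 and week 13.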